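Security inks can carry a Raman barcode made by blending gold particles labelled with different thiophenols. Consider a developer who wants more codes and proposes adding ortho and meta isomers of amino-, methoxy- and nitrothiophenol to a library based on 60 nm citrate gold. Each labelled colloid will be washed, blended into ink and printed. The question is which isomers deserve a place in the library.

A distinctive spectrum is useful only if its particles remain printable. Among para thiophenols at about 4 µM in dilute borate, the electron-donating amino, hydroxy and methoxy compounds aggregate this gold. Those with Hammett σp above about −0.2 leave it dispersed when fresh. Para reporters are accordingly shortlisted by σp and then by spectrum.

Moving a substituent changes its electronic and steric effects, and the para rule has not been established for ortho or meta isomers. Each needs a direct test.

Under the intended coating conditions, dose three aliquots with the isomer, 4-nitrobenzenethiol or acetonitrile alone. Centrifuge and resuspend them identically, revising the conditions if either of the latter two aggregates. An isomer passes if it remains red and matches both controls in absorbance at 539 nm, whatever its substituent. After a failure, try a more electron-withdrawing reporter, or test alternatives singly if it was already strongly withdrawing. Repeat in the ink and over the required shelf life.

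The developer should admit only passing isomers, and assign codes to those with the most distinct bands.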